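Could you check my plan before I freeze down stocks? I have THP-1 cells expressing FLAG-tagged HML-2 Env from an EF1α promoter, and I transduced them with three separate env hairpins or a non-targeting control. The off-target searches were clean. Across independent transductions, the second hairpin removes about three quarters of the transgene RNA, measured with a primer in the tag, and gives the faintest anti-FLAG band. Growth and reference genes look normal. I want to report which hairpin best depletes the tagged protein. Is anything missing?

Go ahead with the second hairpin once you have quantified the blots.

Knocking down an endogenous retrovirus needs wider validation when you credit that family with an interferon or inflammatory phenotype. Unrelated families may fall along with it, possibly because weaker interferon or NF-κB signaling quiets their promoters, and their RNA could account for part of the effect. In that situation, you would measure other expressed families even after a clean sequence search.

Your readout, however, is the tagged target itself. Endogenous families contribute neither the tag-specific amplicon nor the FLAG band, so measuring them would not change your ranking.

For each sample, subtract the mean reference gene Ct from the transgene Ct. Subtract the corresponding value for the non-targeting control to obtain ΔΔCt, and report 2^(−ΔΔCt) with a confidence interval across transductions. Include reactions without reverse transcriptase, since the integrated construct can also amplify. Measure the FLAG bands within the linear range of detection and normalize them to total protein. If the ranking holds, freeze your stocks and report it.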